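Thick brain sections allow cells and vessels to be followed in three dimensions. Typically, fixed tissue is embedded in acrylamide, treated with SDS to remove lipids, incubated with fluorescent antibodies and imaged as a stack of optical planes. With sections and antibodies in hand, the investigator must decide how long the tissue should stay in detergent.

Choose the duration by staining depth, because transparency can keep improving while labeling deteriorates. At 500 µm, in 200 mM SDS at 37°C, one to two days generally works best. By three, labeling is shallower, probably through epitope damage. Clear matched sections for each duration, stain for 18–24 hours and image identically. For every antibody, plot mean intensity inside labeled structures minus mean background against depth. Prefer the duration that keeps this signal above half its maximum deepest without sacrificing brightness. Findings vary between laboratories, so confirm the timing locally.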